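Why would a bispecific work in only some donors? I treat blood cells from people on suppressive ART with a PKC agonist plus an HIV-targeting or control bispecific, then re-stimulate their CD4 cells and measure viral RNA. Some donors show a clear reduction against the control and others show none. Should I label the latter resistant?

Calling them resistant could mistake a hidden effect for failure. The agonist alone can depress re-stimulated RNA, leaving your bispecific little to reduce. This might affect around half of donors, although evidence is slim, so test each of yours.

Rerun with replicate vehicle and agonist-only arms beside your existing pair. Divide agonist-only RNA by vehicle RNA, and flag drops beyond replicate noise using a cutoff chosen beforehand. Then compute 100 × (1 − active/control). A flagged donor's null cannot settle whether the molecule kills. Show everyone, both combined and split by flag.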